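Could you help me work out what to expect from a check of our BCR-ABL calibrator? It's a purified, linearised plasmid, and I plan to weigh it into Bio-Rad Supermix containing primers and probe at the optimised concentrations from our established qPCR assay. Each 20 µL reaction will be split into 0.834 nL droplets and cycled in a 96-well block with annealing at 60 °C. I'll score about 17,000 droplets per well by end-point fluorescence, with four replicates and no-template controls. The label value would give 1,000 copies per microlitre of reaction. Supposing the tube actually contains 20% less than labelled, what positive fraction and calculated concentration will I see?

Droplet digital PCR distributes template molecules randomly among droplets and asks only whether each droplet ends up fluorescent. If the mean number of copies per droplet is λ, the positive fraction is 1 − exp(−λ). The concentration is λ divided by the droplet volume, so no standard curve is involved.

This also explains why a slightly inaccurate annealing temperature or primer or probe concentration matters little. In qPCR, a change in efficiency shifts the quantification cycle and hence the result. Here, an occupied droplet has about 40 cycles to become distinguishable from an empty one, and slightly poorer amplification just makes it somewhat dimmer. Counts would change only if occupied droplets fell below the threshold, which is unlikely with an optimised assay and a clean, linearised plasmid.

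A tube 20% below its label gives 800 copies/µL of reaction, so λ is 800 × 0.000834, or 0.667. You should therefore see about 48.7% positive droplets, or roughly 8,280 of 17,000, and a calculated concentration of about 800 copies/µL. The label value would have given 56.6%, or roughly 9,620 positives. The no-template controls should be essentially empty.

Counting error is roughly 1.1% per well and 0.6% for the mean of four. Even with a few percent of additional experimental variation, the 20% shortfall will be obvious.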